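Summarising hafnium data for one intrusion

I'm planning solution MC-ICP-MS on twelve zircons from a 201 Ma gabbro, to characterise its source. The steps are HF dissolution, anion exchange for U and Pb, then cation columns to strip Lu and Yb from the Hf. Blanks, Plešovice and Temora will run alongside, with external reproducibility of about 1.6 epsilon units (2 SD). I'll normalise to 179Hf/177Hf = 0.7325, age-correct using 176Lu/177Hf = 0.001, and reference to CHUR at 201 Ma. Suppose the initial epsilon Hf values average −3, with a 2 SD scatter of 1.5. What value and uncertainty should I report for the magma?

I first ask what contributes to mass 176 besides the original hafnium. Lutetium decay does, and its abundance is being assumed. Over 201 million years, however, a ratio of 0.001 adds only 0.0000038 to 176Hf/177Hf, or about 0.13 epsilon units. Even a true ratio of 0.003 would leave an error below 0.3 units, too small to affect the interpretation.

Residual 176Yb and 176Lu could also masquerade as radiogenic hafnium. The columns remove them, and accurate results for relatively Yb-rich Temora would check that separation. Variable breakthrough should also broaden the scatter.

What would I see if the grains were identical? I would expect scatter of about 1.6 units, essentially the 1.5 observed, so no heterogeneity is resolved and averaging is justified.

I would report initial εHf = −3.0 ± 1.5 (2 SD, n = 12), stating the external reproducibility of ±1.6, the assumed Lu/Hf and the CHUR parameters. The mean's precision is about ±0.4 to 0.5 (2 SE), but that excludes shared calibration errors, so ±1.6 is a conservative figure for outside comparisons. The magma was much less radiogenic than depleted mantle, consistent with enriched mantle or crustal input.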